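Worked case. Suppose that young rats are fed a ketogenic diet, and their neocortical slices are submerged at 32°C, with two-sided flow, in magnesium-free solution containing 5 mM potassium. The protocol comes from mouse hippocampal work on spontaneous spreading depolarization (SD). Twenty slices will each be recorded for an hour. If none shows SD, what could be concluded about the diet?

Begin by asking where the expectation of an event comes from. Here it is imported from another preparation. Spontaneous event rates can change sharply with the tissue and its surroundings, and a treatment cannot be credited with preventing something that would not have happened anyway.

The implied baseline is mouse hippocampus, while the observation is in rat neocortex. If untreated rat cortex seldom produces SD in this chamber, a useless diet would look completely protective.

There is good reason to suspect this. In hippocampal slices in this solution, SD depends largely on species and chamber. Mice yield it in roughly 80% of slices with two-sided flow and 20% with one-sided flow. Submerged rat slices yield little or none, however they are superfused, and about three quarters show seizure-like events under two-sided flow. Mouse slices may retain more circuitry at equal thickness, but that is unproven, and neocortex needs its own baseline.

The supposed result would therefore say only that the SD rate is below about 3/20, or 15%, at 95% confidence, with a looser bound if slices cluster by animal. To test the diet, first record from normally fed littermates, with mouse hippocampal slices as a positive control for the rig. If the control rats also lack SD, trigger it with focal potassium in both diet groups and compare thresholds.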